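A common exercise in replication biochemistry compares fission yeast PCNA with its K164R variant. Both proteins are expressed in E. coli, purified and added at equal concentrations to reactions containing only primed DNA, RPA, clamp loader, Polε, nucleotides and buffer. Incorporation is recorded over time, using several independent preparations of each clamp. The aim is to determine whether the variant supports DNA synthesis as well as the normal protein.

In cells, K164R both blocks modification and appears to weaken PCNA, so ligase deletions are needed to separate those effects. Here, however, both clamps come from bacteria and carry neither ubiquitin nor SUMO. The substitution is their only difference, and direct comparison is appropriate.

Fit the linear part of each time course and report the ratio of variant to wild-type rates, with a confidence interval across preparations. Attribute a reproducible difference to the substitution. Cellular findings differ among laboratories, so let your measurements establish whether a defect exists.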